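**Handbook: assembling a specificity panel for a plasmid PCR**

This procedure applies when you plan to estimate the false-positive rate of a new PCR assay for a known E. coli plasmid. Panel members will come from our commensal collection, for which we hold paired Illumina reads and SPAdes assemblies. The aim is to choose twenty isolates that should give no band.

1. Mark isolates without assembly hits as unresolved. SPAdes can drop whole E. coli plasmids from contigs and graph despite sufficient reads, making correct PCR bands look false.
2. Remove adapters, trim at Phred 20 and run default plasmidSPAdes, which recovers about half of the missing plasmids. Exclude carriers found by either assembly.
3. Map the remaining candidates' reads to the target, because failed reconstruction is inconclusive.
4. Choose twenty with good chromosomal depth and no plasmid-specific coverage.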